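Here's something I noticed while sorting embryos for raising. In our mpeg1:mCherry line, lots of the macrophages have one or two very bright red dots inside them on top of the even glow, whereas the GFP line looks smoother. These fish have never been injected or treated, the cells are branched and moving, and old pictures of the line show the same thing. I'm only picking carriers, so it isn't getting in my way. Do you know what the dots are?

They're almost certainly lysosomes that have accumulated mCherry, which is common and normally harmless. Cells continually send some of their own protein to lysosomes, where mCherry tolerates the acid and resists digestion, so it builds up and keeps glowing. GFP goes there too, but its fluorescence is quenched at that pH, which is why that line looks smoother.

With branched, moving cells and the same appearance in old pictures, there's nothing to worry about, so carry on picking carriers as usual. Just remember the dots if you ever use red bacteria or beads in this line, because they could pass for engulfed material. A different colour for the cargo avoids that.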